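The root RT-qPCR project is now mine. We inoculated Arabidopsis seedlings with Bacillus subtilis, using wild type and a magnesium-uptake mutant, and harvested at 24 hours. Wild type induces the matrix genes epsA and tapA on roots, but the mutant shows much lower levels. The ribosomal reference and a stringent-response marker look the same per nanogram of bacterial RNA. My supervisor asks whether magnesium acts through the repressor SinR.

I would get these same curves if the mutant had stopped inducing genes altogether. Equal marker levels in equal amounts of RNA tell me nothing certain about ongoing synthesis. The precedent is narrow, just one species in macrophages, so I need a direct check on roots.

Both strains will get IPTG-inducible GFP, tested first in medium, plus a separate counting label. That label cannot show activity, because earlier protein lingers. I will briefly apply IPTG or vehicle to some seedlings just after attachment and to others at 24 hours. My readout per replicate is cells above the vehicle threshold divided by all cells, with plating alongside to check survival.

Wild type must respond at both times for this to count. If the mutant responds early, delivery works, and later darkness in viable cells means quiescence. If it responds late too, SinR and local root conditions become reasonable leads.

I can cross-check by deleting sinR in both backgrounds. A double mutant with derepressed tapA in medium but low tapA on roots would show that SinR is not responsible.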